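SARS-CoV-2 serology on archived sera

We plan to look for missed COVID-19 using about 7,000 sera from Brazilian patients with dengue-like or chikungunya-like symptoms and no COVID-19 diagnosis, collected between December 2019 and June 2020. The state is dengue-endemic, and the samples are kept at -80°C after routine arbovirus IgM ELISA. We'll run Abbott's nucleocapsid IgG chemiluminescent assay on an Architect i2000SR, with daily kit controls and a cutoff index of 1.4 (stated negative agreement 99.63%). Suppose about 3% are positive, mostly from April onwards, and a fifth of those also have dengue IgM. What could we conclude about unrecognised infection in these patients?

Three percent of 7,000 gives me about 210 positives, around 42 of them with dengue IgM. At the stated specificity I'd expect about 26 false positives, so background explains only an eighth of the total. Explaining everything would take an eightfold higher error rate.

Could dengue antibodies supply that? The viruses are unrelated, and this assay detects IgG against coronavirus nucleocapsid, so I'd expect occasional nonspecific reactivity at most. Longstanding dengue immunity would produce positives in December as readily as in May. Acute dengue is seasonal and could rise towards April, but discarding every dengue IgM-positive sample still leaves about 168. Provided the positive rate rises, and not merely the number tested, the timing fits the arrival of COVID-19. The December to February sera give me a local ceiling on background, including among dengue patients.

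I also wonder which illness the antibody records. IgG takes roughly one to three weeks to appear, so an acute sample can miss current COVID-19 or reflect an earlier episode. Dengue IgM persists for months, so double positivity needn't mean simultaneous infection.

I'd conclude that most positives represent real, previously unrecognised SARS-CoV-2 infection, in roughly 2.5–3% of these patients, with some further infections missed by early sampling. I couldn't say that COVID-19 caused each presenting illness, or extend the figure to the whole state. A few positives before late February would be compatible with background, and I'd want confirmation with a spike or neutralisation assay before claiming earlier circulation.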